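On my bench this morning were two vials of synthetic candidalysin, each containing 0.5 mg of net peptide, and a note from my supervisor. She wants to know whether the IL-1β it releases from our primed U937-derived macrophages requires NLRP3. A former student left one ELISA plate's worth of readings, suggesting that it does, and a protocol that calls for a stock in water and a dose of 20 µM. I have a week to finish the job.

Repeating that protocol could simply reproduce an artefact. The peptide's strongly positive mean hydropathy warns of poor solubility, and in water much of it can persist as particles a few micrometres wide. These understate its activity and can activate NLRP3 when engulfed. Mixing, heating or adding some DMSO afterwards is unlikely to clear them, so the first solvent matters most.

1. I will dissolve one vial directly in neat DMSO. For 1 mM, the volume in µL is 1,000,000 × net mg ÷ molecular weight, which gives 151 µL. The other vial goes into water for comparison.
2. I will prepare a DMSO series at 100 times the final doses, dilute each 1:50 in serum-free medium, and add 50 µL to wells holding 50 µL. Controls and water-stock wells also get 1% DMSO, once I know the cells tolerate it.
3. I will pilot 0.1–10 µM for three hours and measure IL-1β and LDH. I want the rising part of the curve, probably around 1 µM or below, because higher doses can yield less cytokine, probably through cell death.
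4. I will view the working dilutions at 200× beside vehicle and a soluble control peptide. The DMSO preparation should lack microparticles, though nanoparticles may remain.
5. I will spin 100 µL of each stock at 100 × g for five minutes, remove the upper 80 µL, and restore the remainder to 100 µL with the same solvent. Then I will assay equal volumes of both fractions and unspun stock. Activity that shifts to the bottom is associated with particles.
6. I will pretreat cells for one hour with 2 µM MCC950, with nigericin as the positive control. Dependence seen only with particulate material would suggest an artefact.
7. I will confirm mature 17-kDa IL-1β by immunoblot.

The evidence is narrow and other groups report differing results, so I must establish this in our own cells. Whatever I find will not exclude NLRP3 activation by naturally secreted peptide during infection.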